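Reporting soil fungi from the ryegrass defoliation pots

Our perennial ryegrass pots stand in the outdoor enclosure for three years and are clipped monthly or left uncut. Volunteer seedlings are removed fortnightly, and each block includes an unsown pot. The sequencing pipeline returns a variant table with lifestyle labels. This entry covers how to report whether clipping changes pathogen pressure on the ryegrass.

1. Record moss, liverwort and weed cover in every pot. Removing seedlings leaves moss behind, and its parasites also count towards the "plant pathogen" total.

2. Divide each variant's treatment difference in mean read share by the guild's difference. This shows whether one fungus supplies most of the effect.

3. Check the identity and published hosts of the top contributors, since the label does not say which plant they attack. Absence from unsown pots cannot settle this, because ryegrass also changes shade and moisture.

4. Always rerun abundance and diversity models without the dominant variant and without specialists on other hosts, and report every version. One fungus can shift both the total and its evenness.

5. Propose ryegrass mechanisms only when plausible ryegrass pathogens respond. An effect that disappears with a moss parasite belongs to that fungus, although dominance alone is never grounds for discarding a taxon.

6. Sequence moss and ryegrass separately, and compare the suspect's abundance with moss cover. Support for the moss explanation is limited, so it needs local confirmation.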